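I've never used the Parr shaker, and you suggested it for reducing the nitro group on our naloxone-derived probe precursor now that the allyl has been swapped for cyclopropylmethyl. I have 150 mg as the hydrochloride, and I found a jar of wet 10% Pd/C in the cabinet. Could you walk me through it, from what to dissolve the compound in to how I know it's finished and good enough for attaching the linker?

Free-base your 150 mg first as a precaution, since phenolic morphinans can pick up a ring chlorine when hydrogenated over Pd/C with HCl present. Extract it from aqueous bicarbonate into dichloromethane, dry and evaporate thoroughly. Dissolve it in about 15 mL of ethanol with 2 to 3 equivalents of acetic acid, adding water as needed to clear it. Have an experienced user supervise this first run, with an unscratched bottle and the shield in place.

Put 30 mg of the wet catalyst in the nitrogen-flushed bottle, cover it with 1 mL of water and add your solution. Purge three times with nitrogen, check for leaks, then purge three times with hydrogen. Shake at 15 to 20 psi at room temperature. The cyclopropyl group and ketone should survive, but avoid heat or an overnight run.

Uptake will barely register at this scale, so after an hour, vent, purge with nitrogen and check a filtered sample by positive-ion LCMS. You want the product 30 mass units below the starting material, with no hydroxylamine at 16 above the product or chlorinated amine at 34 and 36 above (a 3:1 pair). Recheck hourly, and if it stalls, filter and restart with catalyst from a newer jar.

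Once finished, purge with nitrogen and filter through Celite, rinsing with aqueous ethanol. The cake can ignite if it dries, so transfer it to its own waste jar under water. Add two equivalents of HCl to the catalyst-free filtrate, since aminophenols oxidize readily, then concentrate and dry thoroughly. Leftover acetic acid would compete in the coupling.

About 95% purity by HPLC, with intact cyclopropyl signals and no ethanol or acetic acid by NMR, is good enough. Recheck the dried salt for chlorinated amine and remove any, since it would couple too. Attach the linker promptly, allowing two extra equivalents of base for the dihydrochloride.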